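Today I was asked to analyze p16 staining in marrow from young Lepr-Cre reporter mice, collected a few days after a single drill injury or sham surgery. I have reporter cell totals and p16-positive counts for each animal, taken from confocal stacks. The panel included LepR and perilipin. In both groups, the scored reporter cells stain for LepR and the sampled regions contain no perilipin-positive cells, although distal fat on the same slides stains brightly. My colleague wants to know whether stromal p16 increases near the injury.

The main job is to divide p16-positive reporter cells by all reporter cells for each mouse, then compare injured animals with shams. Using a fraction keeps any local expansion of stroma from looking like more frequent expression.

Is the reporter a fair stand-in for stroma here? It becomes misleading when marrow fills with fat, as it can after repeated injury. Adipocytes then inherit the label, resemble their stromal neighbors and may account for most of the staining. But these regions have no perilipin-positive cells, and the distal fat shows that the antibody worked. The counted cells also express LepR now. There is no adipocyte contribution to separate, so the existing counts will do.

I will combine fields within each animal, treat the mouse as the replicate, and plot the individual fractions with the group difference and its confidence interval. If the fraction is higher after drilling, I will report increased p16 positivity in stromal cells near the injury. That answers my colleague's question, and I can start on the spreadsheet this afternoon.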